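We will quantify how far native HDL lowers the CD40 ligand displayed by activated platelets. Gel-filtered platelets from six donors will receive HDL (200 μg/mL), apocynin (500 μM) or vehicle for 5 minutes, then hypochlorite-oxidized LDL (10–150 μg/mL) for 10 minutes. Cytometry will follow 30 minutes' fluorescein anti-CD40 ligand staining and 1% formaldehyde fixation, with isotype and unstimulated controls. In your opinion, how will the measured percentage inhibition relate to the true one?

I start from the quantity wanted, which is CD40 ligand displayed on the platelet surface. Antibody staining of intact platelets measures that directly, so I am looking for something that changes the relation between display and signal when HDL is present.

Shedding is the obvious candidate, since activated platelets cleave CD40 ligand over tens of minutes to hours and these remain unfixed for about 40 minutes after stimulation. But a molecule that has been cleaved off is no longer displayed. Even if HDL accelerated shedding, the resulting fall would be a true fall in display. It would mislead only if I claimed that HDL reduced total externalization, which would need a soluble CD40 ligand measurement. I also have no particular reason to expect an inhibitor of activation to increase cleavage.

Next I wonder whether the oxidized LDL could damage the fluorescein, with HDL protecting it. Free hypochlorite attacks the dye, but it is rapidly consumed by LDL, and the remaining protein-bound chloramines are far less reactive. A substantial difference in brightness between arms seems unlikely, while any dimming common to both cancels in the ratio.

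Finally, CD40 ligand gives a dim signal. Leaving background in would understate inhibition, and the percentage of cells above a gate need not scale with the amount displayed. The isotype and unstimulated controls let me handle this, although ratios will be noisy at the lowest LDL doses, where the response is small.

I expect the measured percentage inhibition to approximate the true reduction in surface display, without a large systematic bias in either direction. I would calculate it for each donor and dose from mean fluorescence above the unstimulated value, and report it as display at fixation, about 40 minutes after stimulation.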